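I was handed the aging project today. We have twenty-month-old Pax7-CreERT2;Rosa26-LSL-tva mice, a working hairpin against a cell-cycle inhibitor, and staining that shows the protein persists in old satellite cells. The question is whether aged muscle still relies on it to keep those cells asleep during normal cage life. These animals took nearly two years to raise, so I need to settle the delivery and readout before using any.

I should inject concentrated mCherry-shRNA RCAS by tail vein on three successive days, beginning three days after tamoxifen, and leave the muscles alone. Despite preferring dividing cells, it can label enough to score, whereas injury would itself wake them. Three weeks later, I want scrambled-labeled cells above 95% Pax7+ and below 5% MyoD+. More MyoD and more red fibers per red single cell would then indicate lost quiescence in the cells I reached. Other labs have had mixed results, and age could matter, so I will pilot labeling and that baseline first.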